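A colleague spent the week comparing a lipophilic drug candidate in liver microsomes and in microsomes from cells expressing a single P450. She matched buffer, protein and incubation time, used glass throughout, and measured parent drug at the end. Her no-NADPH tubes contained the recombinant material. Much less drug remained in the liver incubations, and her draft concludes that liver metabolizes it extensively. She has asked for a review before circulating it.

Most people would begin as she did, by subtracting each result from the one available control. That assumes both preparations lose the same amount of drug without metabolism. With lipophilic compounds, those losses can lie tens of percentage points apart under carefully matched conditions, glass included. All of her apparent liver turnover could come from that difference.

The draft should give the percentage recovered from liver microsomes and describe the fraction metabolized as undetermined. Labeling the present estimate "preliminary" would not rescue it, because the true value could be zero.

The essential change is to run each preparation both with and without NADPH, in replicate. She should add a blank containing no microsomes, plus non-expressing host microsomes with NADPH to reveal host activity. Parent should be assayed at time zero and at every sampling point, then compared with the dose added. Extraction must be uniform, with little plastic contact, and she should not assume that an acetonitrile quench restores lost drug.

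For each preparation separately, percent depletion is 100 × (parent without NADPH − parent with NADPH) / starting parent. A difference no larger than the replicate scatter is unresolved. Depletion is a suitable readout if it clearly exceeds a reproducible background.

Otherwise, metabolites should carry the conclusion. After checking the substrate for metabolite impurities, she should use authentic standards to calculate 100 × summed background-corrected moles of metabolites / starting moles of parent. This gives a minimum conversion, since some products may adsorb or escape detection. Early samples will locate the period of linear product formation, which is the only valid window for comparing rates.

Finally, she should compare products with depletion, identify any large shortfall as unexplained loss, and list measured concentrations beside nominal ones. Little is known about how widely backgrounds differ across drugs, so her own paired tubes must decide whether a common control is ever acceptable.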